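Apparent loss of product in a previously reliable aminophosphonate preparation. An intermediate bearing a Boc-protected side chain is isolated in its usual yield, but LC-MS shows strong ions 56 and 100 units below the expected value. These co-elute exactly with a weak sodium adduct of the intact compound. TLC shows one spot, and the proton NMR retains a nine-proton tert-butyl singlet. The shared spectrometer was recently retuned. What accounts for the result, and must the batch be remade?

This is almost certainly fragmentation of the Boc group in the ion source, and the batch does not need remaking. Loss of 56 corresponds to isobutene, and loss of 100 to isobutene plus carbon dioxide. Both are characteristic of Boc compounds in positive electrospray, and retuning has probably made the source conditions harsher.

The exact co-elution is the strongest evidence. Material that had really lost Boc would carry a free amine and elute appreciably earlier on an acidic reverse-phase gradient, as well as staying near the baseline on silica. The nine-proton singlet independently shows that the group is present in the bulk sample. The intact sodium adduct survives because it generally fragments less readily than the protonated molecule.

The existing evidence is sufficient to proceed. If a cleaner spectrum is wanted for the records, the following steps are worth trying, in this order.

1. Rerun the sample with the cone, fragmentor or declustering voltage roughly halved. The intact protonated ion should grow at the expense of both fragments, with no change in retention time. If the improvement is small, lower the source or desolvation temperature as well.

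2. Inject a retained good batch, or any trusted Boc compound, under the current settings. The same losses will confirm that the instrument is responsible.

3. If the protonated ion remains weak, use an ammonium formate mobile phase and look for the ammonium adduct at 18 above the neutral mass. Alternatively, report the sodium adduct, which is perfectly acceptable for characterisation, including accurate mass.

Real deprotection would only become a concern if a separate, earlier peak appeared with the mass 100 lower, or the tert-butyl integral fell. Samples left standing or concentrated in TFA-containing solvent can behave this way, so analytical solutions are best prepared fresh in acetonitrile and water.

Saving the gentler settings as a separate method will spare other users the same alarm without disturbing the shared tune.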